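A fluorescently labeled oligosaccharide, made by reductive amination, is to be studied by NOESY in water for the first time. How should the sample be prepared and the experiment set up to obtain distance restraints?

Aim for 2 to 5 mM in 90% H2O/10% D2O, and run cold at the highest field available. Small oligosaccharides often tumble near the rate where the NOE vanishes, so check its strength before committing to a long run.

1. Remove free label and reductant by gel filtration or solid phase extraction, confirm the mass, and lyophilize. Protect the compound from light.
2. Dissolve it in 550 µL, or 300 µL for a Shigemi tube, with 10 to 20 mM phosphate and a trace of DSS. A pH of 5.5 to 6 keeps amide exchange slow, but can hide the linker's amine NH, probably through acid-catalyzed exchange.
3. For restraints from that NH, record cold 1D spectra from pH 6 to about 10, with closer spacing above 8.5. Choose the pH where the weakest linker NH is best. With 2-aminobenzoic acid on GlcNAc, try 9 to 9.5, where the opened residue's amide can still be observed, though the optimum depends on the compound. Check that CH proton and carbon shifts match those at pH 6, or your structure may describe only the alkaline form. Keep unlabeled reducing sugars out of base, which can degrade them.
4. Compare a 1D spectrum with that of a diluted aliquot. Moving aromatic signals suggest label stacking, in which case work more dilute.
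5. Assign with COSY, TOCSY, carbon HSQC and HMBC at the NOESY temperature, around 5 to 10 °C. Reductive amination opens the reducing residue, so look for a methylene beside the nitrogen in place of its anomeric signal.
6. Run a short 300 ms NOESY with excitation sculpting or WATERGATE, since presaturation weakens NH signals. If even intraring peaks are weak, use ROESY with a 150 to 250 ms spin lock, choosing a version that suppresses TOCSY transfer.
7. Collect a NOESY buildup at 50, 100, 200 and 400 ms. Start with 2048 by 512 points, 16 to 32 scans and a window including the aromatics. Allow at least three times T1 between scans for reliable volumes.
8. Calibrate initial slopes against a fixed pair, such as H1 to H5 in a beta glucose ring at about 2.4 Å, using the inverse sixth power relationship. Allow bounds of 10 to 20%.
9. Repeat in D2O to recover anomeric signals lost near water. If you don't need NH contacts, use D2O from the start.

Keep bounds looser for the label and opened residue, because motion biases NOEs toward the closest approach, and don't treat missing peaks as proof of long distances.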